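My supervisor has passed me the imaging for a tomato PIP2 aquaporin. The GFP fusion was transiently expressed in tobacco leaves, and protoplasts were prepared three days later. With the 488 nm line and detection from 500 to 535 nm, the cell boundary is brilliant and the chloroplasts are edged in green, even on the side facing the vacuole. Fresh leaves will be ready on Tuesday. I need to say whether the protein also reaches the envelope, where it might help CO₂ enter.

Light from GFP and light from chloroplasts can share a color yet decay at different rates. That gives me a test I need, because autofluorescence can create exactly this green edging. Neither its shape nor chlorophyll's red maximum makes it GFP.

On Tuesday I will prepare GFP-free protoplasts too, and view them without changing power, gain or display. Reports of the artifact are sparse and qualitative, so I want to see ours directly. My priority is then to map green-channel lifetimes at the plasma membrane, chloroplast edge and chloroplast center. The membrane should give about 2–3 ns and the center probably less. An edge without the membrane's lifetime gets recorded as autofluorescence. My fallback is spectral unmixing with GFP and unlabeled chloroplast references.

I will also scan wavelengths, trying 482 nm with 525–542 nm detection first. Losing the edging while keeping a bright membrane would point to background, though it could not exclude traces of protein. Verified GFP would justify immunogold labeling. For now I can report only the plasma membrane, and any CO₂ role needs separate evidence.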